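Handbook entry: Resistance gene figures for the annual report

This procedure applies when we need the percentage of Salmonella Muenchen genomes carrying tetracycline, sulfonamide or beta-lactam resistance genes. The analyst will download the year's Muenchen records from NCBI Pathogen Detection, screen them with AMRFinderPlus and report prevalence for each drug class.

1. Rerun SeqSero2 on every record's reads and assembly. This matters most, because the download defines our denominator. Expect about five assemblies per hundred to return another serovar, chiefly Valdosta, despite NCBI also using SeqSero2.
2. Accept records called Muenchen both times. If the runs conflict, examine the antigen genes, since the name then depends on input or analysis mode.
3. Withhold samples with multiple bettercallsal calls and SISTR quality warnings. They are probably mixed, so their genes may belong to different strains.
4. For consistently renamed records, build antigen gene (fliC for Valdosta), core genome MLST and pangenome trees with references for both serovars. SISTR's core genome label is no shortcut, as it says Muenchen even for genomes otherwise typed as Valdosta.
5. Exclude a group when local calls and trees all support the other name. We cannot yet say how dependable this rule is, so record the accessions. Mark groups renamed only by genome similarity as unresolved.
6. Divide gene carriers among confirmed Muenchen by all confirmed Muenchen, and report excluded and unresolved counts alongside.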